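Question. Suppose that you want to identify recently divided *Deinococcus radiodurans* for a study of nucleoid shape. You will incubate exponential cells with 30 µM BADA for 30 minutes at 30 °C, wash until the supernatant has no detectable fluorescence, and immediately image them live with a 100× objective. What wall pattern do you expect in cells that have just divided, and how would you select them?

Model answer. Background from free dye is the usual concern, but the thorough wash deals with it.

The harder issue is that we are asked to predict a label's distribution from knowledge of where material is made. Such a prediction holds only where the probe is incorporated. However thick or new a structure is, it stays dark if the probe is not built in, so the pattern has to be established for the particular probe and organism.

Here, active synthesis and two wall layers suggest a brilliant septum. Selecting cells with a bright central band would, however, discard the very cells wanted. Two sisters could also pass for one large cell with two nucleoids, and be assigned to a stage before division.

The pattern to expect is a green outer wall and an essentially unlabeled septum, even just after division. This is known by observation and could not have been deduced. Poor access for the bulky dye is a plausible but untested explanation, and faint septal labeling is not excluded. The septa do grow.

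Selection therefore needs a membrane counterstain. Add 15 µM Nile Red after the first 15 minutes of the pulse, continue for 15 minutes, and wash. Examine the channels individually, because the red is weaker. Choose symmetric pairs with a green exterior, a complete red-only septum between the sisters, and no new septal ingrowth in the red channel.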